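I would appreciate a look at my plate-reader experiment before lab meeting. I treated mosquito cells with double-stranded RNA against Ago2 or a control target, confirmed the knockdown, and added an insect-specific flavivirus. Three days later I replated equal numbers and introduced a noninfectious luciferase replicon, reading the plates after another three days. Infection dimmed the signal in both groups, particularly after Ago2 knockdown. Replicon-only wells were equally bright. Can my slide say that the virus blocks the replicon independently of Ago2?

That claim has to wait for evidence that both infected groups were comparably healthy. Light output needs functioning cells, just as virus output does. Depleting Ago2 may let a mild virus become cytopathic, darkening wells even if the normal block has disappeared. This can happen after replating, and replicon-only wells would never show it.

I would proceed as follows, giving priority to the first two steps.

1. Repeat both RNA treatments with virus alone and with mock infection. Keep the same handling, and photograph the cells daily through day six.
2. Run MTT on parallel wells, including on the final day. For each treatment, take 100 × infected reading / its own mock reading. Do not divide luciferase by this value as a repair, since replication need not fall in proportion to metabolism.
3. Make cells with intact RNA interference your primary system.
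4. Add long-term infected cultures once they look normal, grow normally and give stable titres, which can take 10–30 passages. Recheck their health after knockdown. Their lower virus production means that they differ from acute cultures in more than injury.
5. Introduce the replicon at equal densities, and plot log10(replicon-only light / pre-infected light) beside viability. Mark readings close to background, where differences get lost.
6. Try an unrelated replicon. If it is inhibited only in ailing wells, suspect a general effect, remembering that healthy cells can also block unrelated challengers.
7. In undepleted cells, compare first viruses that do and do not share sequence with the replicon. Look for extra inhibition that vanishes with an unmatched replicon, and for 21-nucleotide RNAs from both strands of the shared stretch.

Support for this concern comes from few culture systems, and a partial knockdown may be tolerated, which your plates will reveal. For now, the slide should say that Ago2's role is unresolved and cell damage is the leading untested explanation.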